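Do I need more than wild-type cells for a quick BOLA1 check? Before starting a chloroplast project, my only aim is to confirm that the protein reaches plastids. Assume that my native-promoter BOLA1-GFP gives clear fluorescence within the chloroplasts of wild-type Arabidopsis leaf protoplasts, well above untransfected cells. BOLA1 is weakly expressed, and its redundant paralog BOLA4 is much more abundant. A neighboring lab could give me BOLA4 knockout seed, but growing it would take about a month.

Most people would overlay GFP on chlorophyll fluorescence in wild-type cells and leave it there, and for your question that is right.

Extra conditions matter when you want to list all the compartments that a weakly expressed protein can reach while a more abundant, redundant paralog is present. Native-promoter BOLA1-GFP shows no mitochondrial signal in wild-type leaf protoplasts, but labels mitochondria in a BOLA4 knockout. A strong promoter reveals them too. Anyone claiming "plastids only" from your images would therefore be in trouble.

You are asking only about plastids, and your fusion already labels them under its own promoter in wild type. Finding it in another organelle would not undo that result.

Take single confocal sections with the GFP channel below saturation. Image untransfected cells at identical settings to exclude chlorophyll bleeding into that channel, and record the fraction of transfected cells with plastid signal. Then write that native-promoter BOLA1-GFP localizes to plastids in wild-type leaf protoplasts. Skip the knockout seed and start your chloroplast project.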